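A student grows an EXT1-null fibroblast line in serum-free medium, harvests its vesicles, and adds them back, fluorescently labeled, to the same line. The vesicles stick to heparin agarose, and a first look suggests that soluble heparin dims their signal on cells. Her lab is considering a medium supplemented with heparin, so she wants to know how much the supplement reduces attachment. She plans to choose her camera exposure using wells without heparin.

**1. Does she need to reserve detector range for a several-fold rise in binding?**

No. That precaution matters when heparan sulfate is being removed to learn its role. The native chains can obstruct attachment even though the vesicles bind heparin and are blocked by it. In fibroblasts, digesting either surface can roughly double binding, so exposure is then set on a digested sample. This varies between laboratories and needs checking for each pairing that carries the chains.

EXT1, however, is required to build heparan sulfate, and her null line supplies both the cells and the vesicles. Neither surface has such a barrier to lose. Her untreated wells should be the brightest, and her exposure plan is sound.

**2. How should she carry out the measurement?**

She should split one labeled preparation into equal portions, adding heparin at the supplement's concentration to one and vehicle to the other. She then applies about 5 × 10^10 vesicles/mL to chilled cells for one hour at 4°C, keeping some wells free of vesicles to show background. After washing, fixing, and staining nuclei, she sets exposure on the vehicle wells, confirms that nothing saturates, and images every well identically.

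Using one threshold per experiment, she divides integrated fluorescence by nucleus count. She repeats the paired comparison with independent preparations, calculates fold change as exp(mean(ln(heparin/vehicle))), and t-tests the log ratios against zero. The percentage reduction is 100 × (1 − fold change).

**3. What can she conclude if the signal falls consistently?**

She can report that the supplement reduces cold attachment by that amount in this line, which answers her question. Adding a heparinase arm would contribute nothing, because these surfaces lack its substrate. Her result does not identify the binding partner or measure uptake at 37°C.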